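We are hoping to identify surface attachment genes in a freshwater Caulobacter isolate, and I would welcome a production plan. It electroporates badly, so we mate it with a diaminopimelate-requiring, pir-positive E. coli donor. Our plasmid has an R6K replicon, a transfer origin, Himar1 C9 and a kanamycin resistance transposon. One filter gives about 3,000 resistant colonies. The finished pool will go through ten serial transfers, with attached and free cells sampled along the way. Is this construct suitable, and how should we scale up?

Most people would keep C9 and set up more filters, and that is the right choice here.

C9 can be troublesome when a rare transformant must be expanded with both enzyme and transposon on a replicating plasmid. Expression before induction may then cause losses in every generation. Where such transformants decline, E137K under promoter and riboswitch control is the better starting point. Your R6K plasmid cannot replicate in Caulobacter, which has no Pir protein. It gets one short opportunity to deliver an insertion, so a weaker enzyme would probably just give fewer mutants. Your ten transfers take place after the plasmid is gone.

1. Grow the donor with diaminopimelate and selection, wash away the antibiotic, and mix it with recipients at the ratio that already works.

2. Set up about thirty independent filters, which should give roughly 90,000 colonies at your present yield. Keep the mating time unchanged, since extra growth can add siblings.

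3. Plate on kanamycin without diaminopimelate to remove the donor. Include donor-only and recipient-only plates to check the selection.

4. Test a couple of dozen colonies by PCR. They should contain the transposon and lack the plasmid backbone.

5. Scrape the colonies in several separate batches, mix each thoroughly and freeze aliquots with minimal further growth.

6. Sequence the transposon junctions and count unique chromosomal TA sites. Subsample the reads to confirm adequate depth, then see whether adding batches still adds many sites. If it does, perform more matings.

7. Combine the batches and start replicate attachment experiments, saving a starting sample. Carry at least a hundred cells per mutant, on average, through each transfer to limit random loss. Compare normalised insertion counts by gene between attached and free cells.

You can begin with the construct you already have.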